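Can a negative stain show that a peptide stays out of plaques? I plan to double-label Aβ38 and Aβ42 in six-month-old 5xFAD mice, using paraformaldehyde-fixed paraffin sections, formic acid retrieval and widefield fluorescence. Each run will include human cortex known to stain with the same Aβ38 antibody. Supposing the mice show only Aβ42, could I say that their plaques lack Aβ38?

Best answer: Most people would suspect a dead antibody, but your human control will settle that. The harder issue is that you would be inferring absence after a treatment that might remove the target. Material that accumulates quickly may be too loosely fixed to withstand harsh retrieval, and a control made of sturdier material won't reveal the loss. Your plaques form within months, so you could call Aβ38 absent when the mice had deposited it.

In NL-F knock-in mice, Aβ38 can be undetectable after paraformaldehyde and formic acid, yet visible after Bouin's fluid. Aβ42 changes little, so its brightness is no reassurance. The mechanism is unproven, and for a transgenic line like yours this is just a reason to check.

Perfuse a few mice with saline, then fix one hemisphere for a day in Bouin's and the other in paraformaldehyde. Give both four minutes in 98% formic acid and identical imaging. If Aβ38 appears only with Bouin's, switch fixatives. If both are blank, report it as undetected under either fixation.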